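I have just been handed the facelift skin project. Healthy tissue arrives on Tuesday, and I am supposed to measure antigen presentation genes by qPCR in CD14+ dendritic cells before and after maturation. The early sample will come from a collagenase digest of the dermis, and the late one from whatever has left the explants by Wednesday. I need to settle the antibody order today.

My default would be to collect every non-autofluorescent CD14+ cell, but that puts CD1c− macrophages in Tuesday's tube and hardly any in Wednesday's, since they stay put. If they contribute half the early RNA, an unchanged dendritic-specific transcript will seem to double. So I will order anti-CD1c and sort CD14+CD1c+ cells on both days, keeping dim cells above each day's fluorescence-minus-one boundary. Not every group sees this pattern, so I will digest the used explants and check that the CD1c− cells really stayed behind.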